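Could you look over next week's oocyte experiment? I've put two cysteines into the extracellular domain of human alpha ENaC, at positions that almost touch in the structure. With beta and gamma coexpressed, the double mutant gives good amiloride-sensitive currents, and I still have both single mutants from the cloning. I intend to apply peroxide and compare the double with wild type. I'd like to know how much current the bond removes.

Inject those single mutants too. Peroxide can cause a large, DTT-resistant loss through a lone cysteine, which your comparison would attribute to the bond. Treat all four constructs as follows.

1. Screen for existing bonds with 10 mM DTT for two to five minutes. If only the double responds, reduce and wash before oxidizing.
2. Try 1 µM copper sulfate for about 40 seconds on fresh cells. This can link without inhibiting controls, but the evidence is one mouse pair, and human ENaC is reportedly inhibited at such doses. Start with wild type.
3. Wash, then add 10 mM DTT for one minute. You want a wash-resistant, DTT-reversible change exclusive to the double. It could reflect a disulfide or a copper bridge.
4. Give other cells 0.045% peroxide for three minutes, wash for one, and add DTT for two, watching whether the singles recover.

Using after/before ratios of amiloride-sensitive current, estimate whole-cell inhibition as 1 − (R_double × R_wildtype) / (R_single1 × R_single2). Favor whichever reagent moves your controls least, and cross-check large corrections, since the formula is approximate.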